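A protein chemist would naturally assume that heavy formaldehyde fixation holds every complex together. Many do survive extraction in strong detergent. But certain mitochondrial complexes emerge as lone subunits, probably because they acquired too few crosslinks, and look as though they had never assembled. Fixing a specimen, then, doesn't guarantee that all its parts will withstand what follows. Bear that in mind as you review this proposal.

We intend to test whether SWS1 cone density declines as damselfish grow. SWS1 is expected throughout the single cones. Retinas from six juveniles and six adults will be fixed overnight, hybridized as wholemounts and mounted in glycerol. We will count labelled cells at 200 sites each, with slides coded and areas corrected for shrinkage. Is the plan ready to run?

Again we are trusting fixed material to survive a harsh sequel. Hybridization takes the detergent's place, and the attachment at risk is that of a whole cone to the retina. The chemistry differs, but the error points the same way: densities can come out low, apparently because photoreceptors are lost. Should juvenile tissue suffer more, we could miss a real decline. Should adult tissue suffer more, we could invent one. Correcting for shrinkage brings no cells back.

Amend the plan before starting. Hybridize one eye per fish, and check in intact patches across the retina that SWS1 occupies all single cones, and only those, at both ages. Keep the other eye fixed and unhybridized, mount its retina photoreceptor side up, and spend your 200 sites counting single cones by shape. Compare the ages using those densities.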